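Double-stranded RNA against bacterial LacZ should have nothing to silence in fly cells. Yet I read that such a control can dim a reporter, possibly by matching a host gene, so screening hits that dim it equally appear innocent.

Likewise, worms cannot metabolise L-glucose, but can respond to it as they do to ordinary glucose. Judged against that control alone, a real sugar response disappears or gets blamed on osmolarity. In both cases, "no difference" can mean that both treatments worked.

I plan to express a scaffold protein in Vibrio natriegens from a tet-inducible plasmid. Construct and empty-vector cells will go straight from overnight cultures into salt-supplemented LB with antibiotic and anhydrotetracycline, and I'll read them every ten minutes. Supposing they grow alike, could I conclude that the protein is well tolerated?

Again I'd have two treated groups and no untreated one, so shared harm would be invisible. My induced empty vector could be another LacZ RNA or L-glucose, and I might clear a protein that inhibits growth.

For Vibrio this is only a suspicion. In E. coli, though, immediate anhydrotetracycline can inexplicably slow empty-vector cells while sparing plasmid-free ones, and induction at OD600 0.5 avoids that yet still uncovers arrest. So I'll try changing the timing before seeking another control. I'll split triplicates of both strains at 0.5 into inducer and solvent. Only if the empty-vector halves grow together, and the protein is made, will I read an unchanged construct curve as short-term tolerance.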